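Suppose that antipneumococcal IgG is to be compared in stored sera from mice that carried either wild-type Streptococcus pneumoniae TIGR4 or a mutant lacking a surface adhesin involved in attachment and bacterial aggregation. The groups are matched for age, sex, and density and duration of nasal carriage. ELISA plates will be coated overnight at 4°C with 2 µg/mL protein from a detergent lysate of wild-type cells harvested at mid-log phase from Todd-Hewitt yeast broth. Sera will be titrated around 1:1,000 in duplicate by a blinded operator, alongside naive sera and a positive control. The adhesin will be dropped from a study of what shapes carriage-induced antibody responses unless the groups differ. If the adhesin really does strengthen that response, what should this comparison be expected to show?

The plate reader will report how much IgG sticks to the proteins coating each well, so an antibody counts only if its target is there in sufficient quantity. Does a mid-log broth lysate contain what these mice responded to? Only partly. Pneumococci in the nose live largely as attached aggregates and biofilms, and their protein profile differs substantially from that of cells dividing freely in rich medium.

Would that mismatch affect both groups equally? I doubt it. With density and duration matched, the adhesin cannot be acting simply by supplying more bacteria for longer. A plausible remaining route is that it promotes aggregated growth and so changes which antigens the mouse encounters. The extra IgG would then favor proteins that are scarce on this plate, while antibodies to proteins common to both growth states would dominate the signal in both groups. A general boost could still register, but a selective one could vanish. The naive sera and positive control would behave properly either way.

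Could antibodies to the adhesin itself create a misleading difference? Only wild-type carriers can make them, but one surface protein is a small share of a lysate dominated by cytoplasmic material, so I expect little contribution. What about saturation, or detergent interfering with coating? Titration should expose a plateau, and poor coating would weaken the positive control, so neither troubles me much.

My forecast is therefore that both groups will read above naive sera, with a substantial risk of little or no difference between them even if the adhesin strengthens the response. I am only moderately sure, because the overlap in antigens is unknown, but that is enough to make a null result unsafe grounds for dropping it. Before deciding, I would titrate the same sera against an equal coating of lysate from biofilm-grown wild-type cells, where an advantage for wild-type carriers has a better chance of showing.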